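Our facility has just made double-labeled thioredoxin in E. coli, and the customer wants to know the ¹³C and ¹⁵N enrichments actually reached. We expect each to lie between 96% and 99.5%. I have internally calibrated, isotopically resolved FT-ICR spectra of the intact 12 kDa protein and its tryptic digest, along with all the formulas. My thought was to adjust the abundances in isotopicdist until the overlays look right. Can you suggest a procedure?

Start by replacing the simulator, because that matters most. With only its abundances changed, isotopicdist can be wrong near full enrichment by upward of roughly 5 ppm for peptides and 15 ppm for proteins, swamping your instrument's error. Defaults meant for natural abundance are the likely cause. The evidence is thin, so trust neither a fixed offset nor a wider Fourier window as a cure.

1. Calculate centroids directly with emass or js-emass.

2. Work out each fully labeled mass by adding 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass. Require a 100% simulation to agree well within 1 ppm. This also lets you test isotopicdist yourself.

3. At your expected enrichment, confirm that the simulated mean equals the summed abundance-weighted atomic masses.

4. Compare with the measured peaks at the correct charge. Given your calibration, a gap of many ppm points first to the simulation.

5. Choose large, intense peptides. Small ones say little about nitrogen, and weak signals can converge falsely.

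6. Search both enrichments, for example from 94% to 100%, refining to steps of 0.1 percentage point. At each point, scale both patterns to a maximum of 100, pair peaks within 1 ppm, and give unmatched simulated peaks an observed intensity of zero. Minimize RMSE = √mean[(simulated − observed)²].

7. Keep that tolerance. The two labels can compensate for each other in envelope shape and are separated mainly by a 6.3 mDa difference in shift, so 2–5 ppm admits a valley of wrong answers. If you cannot reach 1 ppm, measure one enrichment independently and fit the other.

8. Plot the RMSE surface and look for a compact well below about 10. Be wary of a minimum on the boundary.

9. Inspect the final overlay. Excess width or an extra low-mass tail suggests mixed enrichment levels, in which case give the customer a range.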